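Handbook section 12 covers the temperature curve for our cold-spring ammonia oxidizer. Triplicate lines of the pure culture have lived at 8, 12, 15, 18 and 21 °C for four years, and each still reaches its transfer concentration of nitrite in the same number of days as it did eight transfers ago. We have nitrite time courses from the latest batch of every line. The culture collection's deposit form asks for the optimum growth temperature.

A nitrite curve gives a sustainable growth rate once that rate has stopped changing between transfers. Cells newly moved into warmth may start quickly and then slow over several passages, so they need at least three before an optimum is assigned. These lines have kept their pace at their own temperatures for eight transfers. The latest batch can therefore be analyzed in the ordinary way.

1. Plot ln(nitrite) against time for each bottle, because exponential growth appears as a straight segment on this scale.
2. Fit the slope of that segment. Leave out any lag and the plateau, since both would lower the estimate.
3. Calculate the mean and standard deviation of the three slopes at each temperature, so that real differences can be distinguished from bottle scatter.
4. Enter the temperature with the highest mean on the form. Give a range if its neighbor is indistinguishable, because the data then support either value.

No further passages are needed, as the transfer records already show that these rates last.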